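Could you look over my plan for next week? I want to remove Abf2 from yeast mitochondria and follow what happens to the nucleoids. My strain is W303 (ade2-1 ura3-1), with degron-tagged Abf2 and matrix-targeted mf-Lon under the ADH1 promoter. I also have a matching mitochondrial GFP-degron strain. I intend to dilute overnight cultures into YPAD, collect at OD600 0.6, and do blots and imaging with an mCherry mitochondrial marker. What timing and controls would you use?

Replace the YPAD harvest with a shift to low adenine. In ade2 cells, mf-Lon degradation becomes detectable only as adenine runs short and growth slows. The ADH1 promoter does not bypass this, so your plan would probably leave Abf2 in place.

1. Prepare 0.67% yeast nitrogen base without amino acids, 2% glucose, 380 mg/L leucine, 76 mg/L each of uracil and the other standard amino acids, and 7.6 mg/L para-aminobenzoic acid.
2. Add 50 mg/L adenine, which holds degradation off. Grow at 30°C and 180 rpm to OD600 1.2–1.5, and save an uninduced sample.
3. Wash the cells and resuspend at about OD600 3 in the same base with 1% glucose and 0–2 mg/L adenine. This is the step that starts depletion. Keep a parallel culture in high adenine.
4. Sample hourly to establish the timing for your target. Expect loss after 2–3 hours, and plan to harvest at about 4 hours.
5. Image the GFP reporter before harvesting. Reddening shows only that adenine is depleted. The vacuolar pigment also fluoresces in the mCherry channel, so take care with your marker.
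6. Collect protease-free and degron-free controls at the same times. Untagged mitochondrial GFP brightens during induction, so time zero alone is an inadequate reference.
7. Blot for Abf2. For any later target that also resides outside mitochondria, blot isolated mitochondria treated with proteinase K.

For the nucleoid experiment itself, replace the PIM1 coding sequence with the targeted protease. This is less efficient but gentler, whereas ADH1-driven expression alters nucleoids and mildly impairs respiratory growth. Keep a protease-only control, since mitochondrial DNA and Cox2 levels can change.

The mechanism of the adenine requirement is unknown, and the evidence comes mainly from reporter imaging in W303, so let your own blots decide the final harvest time.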